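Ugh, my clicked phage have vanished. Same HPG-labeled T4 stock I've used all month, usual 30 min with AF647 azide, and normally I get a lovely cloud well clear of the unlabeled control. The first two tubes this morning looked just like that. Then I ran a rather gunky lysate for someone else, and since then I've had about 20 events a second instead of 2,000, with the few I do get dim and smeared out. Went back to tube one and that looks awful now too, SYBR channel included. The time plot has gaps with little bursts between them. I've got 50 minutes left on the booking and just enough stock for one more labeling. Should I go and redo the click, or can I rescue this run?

Don't redo the click. This is almost certainly a partial clog from that lysate, and you have a good chance of rescuing the run. Tube one was fine earlier, SYBR has suffered too, and gaps with bursts mean interrupted flow. Trapped air is the next most likely cause, and the same cleaning should shift it.

Put your tubes on ice in the dark, and check that the sheath isn't low or the waste full. Backflush or prime two or three times, then run the instrument's approved cleaner or fresh 10% bleach, if permitted, at high flow for five to ten minutes. Follow with filtered water for five minutes. Don't skimp on that rinse, because leftover bleach destroys AF647. If you see air in the sheath filter, vent it.

At about the 20 minute mark, return to your usual flow rate and run QC beads, so you aren't spending phage on testing. You want a steady time plot and tight peaks in their usual positions. Run filtered buffer until the background settles, then try 30 seconds of tube one with this morning's settings. If the cloud is back near 2,000 events a second, run your unlabeled control and most important samples first, then repeat anything recorded since the lysate.

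If the beads still look bad, call the facility manager straight away, as the probe may need removing or the flow cell a deep clean. Your labeled tubes should keep overnight at 4 °C in the dark, and comparing tube one with this morning's file will show whether they have. If the beads look right but tube one doesn't, check the threshold and gains in case they were changed for the lysate, then try a fresh dilution of your clicked material.

Next time, have guest lysates spun and 0.45 µm filtered, and run them last.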